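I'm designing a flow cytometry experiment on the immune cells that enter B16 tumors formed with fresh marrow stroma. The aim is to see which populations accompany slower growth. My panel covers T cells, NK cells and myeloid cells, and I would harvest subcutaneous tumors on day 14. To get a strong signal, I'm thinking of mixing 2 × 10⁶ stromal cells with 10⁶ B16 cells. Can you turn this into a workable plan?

Change the injection mix before you spend anything on staining. At your proposed two stromal cells per tumor cell, B16 grows about as it does alone, so you could end up profiling tumors that were never slowed. Equal numbers give just a slight reduction. The dose to build around is one stromal cell per ten tumor cells.

1. Flush marrow and remove the CD45-positive cells. Use the remainder fresh, without expanding or further purifying it.
2. Keep B16 at 10⁶ cells in every mouse, and vary only the stroma.
3. Set up a tumor-only group, a group with 10⁵ stromal cells and a group with 2 × 10⁶. Draw both stromal doses from the same preparation.
4. Harvest on day 14 and weigh each tumor before dissociating it. Suppression is partial, so expect the low-dose group to provide tumors for staining, though smaller ones.
5. Check whether the low-dose tumors weigh less than both the controls and the high-dose tumors. If they do, the pattern holds in your hands.
6. Run your panel on all three groups, and interpret each profile alongside that group's weights. Describe an immune change as accompanying suppression only where growth was actually reduced.

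When you read the T cell data, remember that the low dose also suppresses B16 in mice lacking T cells. A shift in those cells would not by itself explain the smaller tumors.

You may ask whether the lower dose is sure to work. It isn't guaranteed, because results differ between labs, and that is why the weighing comes before the interpretation. Still, 10⁵ with 10⁶ is a working mix in this very model, and you can rely on it as the right place to start. It is not a known optimum, and going lower still would only be something to try. Make the 10⁵ group against tumor-only controls your primary immune comparison.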